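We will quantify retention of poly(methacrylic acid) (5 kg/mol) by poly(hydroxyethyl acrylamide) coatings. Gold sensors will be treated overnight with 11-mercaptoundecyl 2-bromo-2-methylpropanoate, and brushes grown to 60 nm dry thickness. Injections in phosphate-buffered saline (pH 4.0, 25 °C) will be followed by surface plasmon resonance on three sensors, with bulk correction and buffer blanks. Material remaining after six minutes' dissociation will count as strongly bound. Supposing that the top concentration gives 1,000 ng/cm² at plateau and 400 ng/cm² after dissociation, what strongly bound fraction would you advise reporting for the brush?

Surface plasmon resonance reports refractive index changes near the gold, so it detects material both within the brush and at its base. At pH 4.0, PMAA is largely protonated and can form multiple hydrogen bonds with the brush's amide and hydroxyl groups. Uptake throughout the layer, followed by slow release of some chains, is therefore expected.

Could the retained signal instead come from PMAA sticking to the initiator monolayer? The available capacity makes this an inadequate explanation. A short polymer adsorbed on a fully exposed flat surface would typically contribute roughly 100 ng/cm² or less, well below the 400 ng/cm² retained. Here that surface is also crowded with grafted chains, which restrict access and should reduce its contribution much further. Even allowing the full 100 ng/cm² and subtracting it from both readings would leave about 33% retained. By comparison, a 60 nm dry brush contains roughly 7,000 ng/cm² of polymer, providing ample binding sites for the observed uptake. The retention can reasonably be assigned to the brush.

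I advise reporting a strongly bound fraction of 40%, calculated as 400 divided by 1,000 ng/cm², with the remaining 60% released during the rinse. Calculate the fraction for each of the three sensors and give the mean and standard deviation. State alongside it the PMAA concentration, pH 4.0, 25 °C and the six-minute dissociation period that defines strong binding.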